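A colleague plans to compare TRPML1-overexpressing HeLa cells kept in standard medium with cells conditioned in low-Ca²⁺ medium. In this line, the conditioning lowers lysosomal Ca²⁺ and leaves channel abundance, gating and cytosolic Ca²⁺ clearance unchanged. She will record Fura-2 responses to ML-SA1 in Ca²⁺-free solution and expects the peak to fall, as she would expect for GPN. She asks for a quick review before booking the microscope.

Her expectation is sound. The two responses can part company when a pretreatment also alters how Ca²⁺ is released or cleared. An hour of 10 μM CCCP in overexpressing cells, for example, boosts the ML-SA1 peak despite a reduced GPN response, likely by oxidatively sensitizing TRPML1.

Her conditioning changes only the amount stored. The same number of channels will open just as readily, and the released Ca²⁺ will be removed just as quickly, so nothing compensates for the smaller supply. She should expect both responses to decline and proceed with her plan.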